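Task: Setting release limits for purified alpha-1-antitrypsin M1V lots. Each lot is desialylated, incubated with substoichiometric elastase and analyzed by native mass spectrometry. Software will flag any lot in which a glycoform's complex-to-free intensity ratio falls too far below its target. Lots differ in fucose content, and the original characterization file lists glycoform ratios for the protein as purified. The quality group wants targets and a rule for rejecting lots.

Each ratio arises from glycoforms competing for scarce elastase in the state they have after digestion. In sialylated M1V, core fucose favors the complex, probably by repositioning the outer glycan arms near the reactive center loop. Neuraminidase leaves the fucose attached but abolishes that advantage. Targets taken from the characterization file could therefore reject good lots for apparently weak fucosylated material.

Build the targets from an accepted lot instead.

1. Assay it with and without neuraminidase at one elastase dose, in at least three independent experiments.
2. Confirm complete digestion, remembering that one sialic acid (291 Da) mimics two fucoses (292 Da).
3. For peaks separated by one fucose (146 Da), calculate R = complex/free intensity and F = R(monofucosylated)/R(non-fucosylated).
4. Expect F near one after digestion. If F and its uncertainty lie within tolerance, give both forms one target and set limits from replicate variation.

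Investigate residual sialylation and adducts before rejecting a lot for high F. Validate other variants separately, and use untreated aliquots for any claim about fucose effects in the product itself.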